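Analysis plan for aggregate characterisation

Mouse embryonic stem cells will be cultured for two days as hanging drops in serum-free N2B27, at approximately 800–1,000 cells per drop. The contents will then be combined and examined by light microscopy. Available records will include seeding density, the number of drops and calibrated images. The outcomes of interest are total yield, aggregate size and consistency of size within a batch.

The analysis will assume a mixed population, because these drops usually contain multiple aggregates of varying size. Equating drops with aggregates would understate yield and overstate size. That convention belongs to drops containing serum and LIF and to round-bottomed wells of N2B27.

Since the evidence is sparse and gives no dependable multiplier, about ten intact drops will be photographed shortly before collection to obtain their mean aggregate count, k. Predicted yield will be drop number × k × fraction recovered. Mean starting cells per aggregate will be at most the cells per drop divided by k, with k^(-1/3) serving as a rough guide to relative diameter.

These images will determine magnification, field count and a debris limit that retains small aggregates. We will present per-drop counts and the entire size distribution. A harvest well below prediction will prompt checks for loss, fusion and overfiltering, even when it equals the drop number.

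Should uniformity prove essential, production will move to non-adherent, round-bottomed wells, with single aggregates verified at 48 hours.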